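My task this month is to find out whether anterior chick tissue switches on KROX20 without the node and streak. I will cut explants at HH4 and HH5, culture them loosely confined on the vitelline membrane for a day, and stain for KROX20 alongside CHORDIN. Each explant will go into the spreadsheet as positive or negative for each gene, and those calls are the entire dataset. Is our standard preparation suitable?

The standard preparation leaves the midline slot open, and its weakness is that tissue can fold back into the gap and put the forebrain behind the hindbrain. If I were measuring shape or marker order, I would push the edges together and burn a tight barrier around each piece. My spreadsheet, however, records only whether a gene is expressed. A folded explant still shows its stain, so displacement will not change my calls. I will keep the open, loose cultures and tally KROX20 separately for CHORDIN-positive and CHORDIN-negative explants.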